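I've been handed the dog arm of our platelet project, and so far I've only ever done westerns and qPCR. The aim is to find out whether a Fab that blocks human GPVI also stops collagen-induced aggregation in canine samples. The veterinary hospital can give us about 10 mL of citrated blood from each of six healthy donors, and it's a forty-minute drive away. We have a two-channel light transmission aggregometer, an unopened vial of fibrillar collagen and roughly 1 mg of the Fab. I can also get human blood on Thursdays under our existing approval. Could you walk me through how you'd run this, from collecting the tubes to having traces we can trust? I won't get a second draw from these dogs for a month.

Rehearse on human blood first, including a forty-minute delay, and find the Fab's blocking concentration. Then book one dog before committing the other five, since the Fab may not recognize canine GPVI.

Request clean jugular draws into 3.2% citrate from dogs off NSAIDs for two weeks. Transport at room temperature and finish within four hours. Spin at 150 to 200 g for 10 minutes without braking, collect the platelet-rich plasma, and rest it for 30 minutes. Spin the remainder at 2,000 g for 10 minutes for platelet-poor plasma, your 100% transmission reference. Get a platelet count, and expect roughly ten to twelve 250 µL runs.

At 37°C and 1,000 to 1,200 rpm, try collagen at 2, 5, 10 and 20 µg/mL, stopping at the lowest dose giving robust aggregation, as dogs often need more than humans. Use its supplied diluent and never freeze it. Preincubate Fab for 10 minutes at 37°C at 10, 30 and 100 µg/mL, highest first, pairing each with buffer or control Fab and alternating channels. That uses about 210 µg across six dogs. If the top dose blocks poorly, skip the lower ones and repeat that pair with 30 minutes at 37°C, unstirred, before collagen. The Fab may bind canine GPVI more slowly, and late binding won't undo activation.

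Record for eight minutes, comparing maximum aggregation and lag. Finish with collagen alone to confirm responsiveness, and ADP with and without Fab for specificity if plasma remains. If nothing blocks, check Fab binding by flow cytometry before the next dog.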